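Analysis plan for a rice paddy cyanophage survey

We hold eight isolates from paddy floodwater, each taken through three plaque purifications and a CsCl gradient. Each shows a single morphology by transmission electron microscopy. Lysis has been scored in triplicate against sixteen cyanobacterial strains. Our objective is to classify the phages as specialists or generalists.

The unit of analysis will remain the stock until its contents are established. Morphologically identical phages can copurify, at an unknown frequency, so two specialists could pass for one generalist.

We will deeply sequence nuclease-treated particles from each assayed stock, assemble all clean reads de novo, and evaluate all viral contigs. Only stocks in which one genome explains essentially all viral reads will be classified as individual phages. Where several genomes occur, fresh plaque lysates will undergo genome-specific PCR. Those with one marker will be resequenced and reassayed, while persistent combinations will be reported as co-occurring phages.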